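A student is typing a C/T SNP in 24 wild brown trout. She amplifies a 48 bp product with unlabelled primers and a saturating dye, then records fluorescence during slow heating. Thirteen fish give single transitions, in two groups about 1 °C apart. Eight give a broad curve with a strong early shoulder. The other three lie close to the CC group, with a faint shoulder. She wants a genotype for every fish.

**1. Should the three fish be scored as CC?**

No, they may be a second kind of heterozygote. A variant beneath either primer on the T chromosome could delay its amplification, leaving mostly C product. The shoulder comes from heteroduplexes, whose expected fraction is 2p(1-p), where p is one allele's share. That gives 50% with balanced alleles but only 18% at 90:10.

**2. Could a variant under a primer's 5' end do this?

Yes. Although the primer overwrites it in the copies, annealing to the original chromosome can be weaker, and later cycles preserve the deficit. Evidence for this 5' effect is limited, so she should check her own fish.

**3. What should she do next?**

She should rerun the three and withhold their calls if the shape persists. Using outside primers, she should then sequence about 500 bp around the SNP from an odd fish, an ordinary heterozygote and a homozygote. The short product would only show her primers' own sequence. If either primer site varies, she should replace the assay.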